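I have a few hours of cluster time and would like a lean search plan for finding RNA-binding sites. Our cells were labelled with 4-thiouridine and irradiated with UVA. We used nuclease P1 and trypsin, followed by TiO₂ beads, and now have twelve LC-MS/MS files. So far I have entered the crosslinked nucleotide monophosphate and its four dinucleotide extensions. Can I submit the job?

Your combination of P1 and TiO₂ calls for one more entry: +385.9916 Da, or 4-thio-UMP − H₂S + HPO₃. Despite P1 producing 5′-monophosphates, this two-phosphate mononucleotide can be the largest adduct class, and none of your five entries covers it. Put it beside +306.0253 Da, however lean the search.

Expect it to survive lambda phosphatase in a parallel sample while ordinary phosphopeptides dwindle, which indicates that the nucleotide holds the extra phosphate. Verify individual sites from their fragments. Its prevalence rests on limited evidence, so check its share of your matches.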